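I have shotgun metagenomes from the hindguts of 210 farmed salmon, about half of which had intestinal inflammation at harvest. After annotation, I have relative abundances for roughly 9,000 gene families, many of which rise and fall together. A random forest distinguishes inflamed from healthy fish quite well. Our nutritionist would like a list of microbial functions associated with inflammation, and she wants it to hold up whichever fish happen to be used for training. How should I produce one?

**Best answer:** With thousands of correlated gene families and few fish, many features can stand in for one another, so their ranks shift between training sets. If you require selection in every split, a single slip removes a feature. Your importance metric can therefore decide whether you get a list at all.

SHAP may look like the principled choice, but it can leave a much smaller, even empty, consensus at similar accuracy. Begin with averaged Gini importance.

1. Create ten train/test splits. In each training set, grow 20 forests with different seeds and held-out validation subsets.
2. Average their normalized `feature_importances_` vectors. These total each feature's sample-weighted reductions in 2p(1−p), where p is the proportion of inflamed fish at a node.
3. Plot the averages from highest to lowest, join the ends with a line, and find the point farthest below it. Keep everything ranked above this knee, however many features that is.
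4. Refit on what remains, for at most five rounds, recording the lists and median AUC each time.
5. For every round, tabulate the families chosen in ten splits, eight or more, and one or more.

Look first at the round with the highest median AUC. If its list is tiny, go back to earlier rounds. When fish are easy to classify, a handful of features can hold accuracy up while pruning throws away other informative ones.

Make sure the unanimous count plateaus as you add splits and that test AUC stays near the full model's. A weak classifier's list deserves little trust. Selection inflates validation AUC, and picking the round flatters test AUC, so confirm on another farm's fish.

Labs have had mixed results here, so compare Gini and SHAP selection frequencies on your own identical splits. Repeatable does not necessarily mean biologically right. Gini also favors variables with many distinct values, so reconsider if you add categories such as feed type.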